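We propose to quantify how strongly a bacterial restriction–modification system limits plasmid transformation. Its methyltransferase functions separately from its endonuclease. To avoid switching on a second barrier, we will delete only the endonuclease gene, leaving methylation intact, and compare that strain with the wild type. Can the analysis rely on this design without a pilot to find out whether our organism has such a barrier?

Yes. The risk in question comes from losing the methyltransferase, which can derepress a methylation-dependent nuclease and hide the gain from removing restriction. Our mutant retains methylation, so anything silenced by it stays silenced. The design holds whether or not the organism carries such a nuclease, and a pilot would not change our choice.

Both strains will receive the same plasmid prepared from two hosts, E. coli and the wild type. We will choose a plasmid whose recognition sites are unprotected when it is grown in E. coli. Efficiencies will be expressed as transformants per microgram and analysed on a log scale.

The primary outcome will be the mutant-to-wild-type ratio for E. coli DNA. The corresponding ratio for wild-type DNA is the routine control and should lie near one.

A preliminary test would be needed if we substituted a whole-locus deletion. That strain would first have to be challenged with its own, wild-type and E. coli plasmid, with the methyltransferase restored if another barrier emerged. With the present design, we will proceed directly to the main measurement.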